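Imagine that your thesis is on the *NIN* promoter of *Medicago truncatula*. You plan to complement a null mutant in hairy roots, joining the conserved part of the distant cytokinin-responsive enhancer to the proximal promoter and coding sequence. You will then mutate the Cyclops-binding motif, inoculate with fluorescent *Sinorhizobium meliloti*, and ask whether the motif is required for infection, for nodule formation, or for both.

Before you order primers, think about where that enhancer fragment ends. A piece that is sufficient for rescue can still make a motif look more necessary than it is. In Lotus, mutating the corresponding motif, PACE, leaves nodule formation standing with a 5-kb enhancer fragment. With 1 kb, nodules appear to be lost, and I say appear because the support is photographic, without total nodule numbers. Root hair infection threads are almost or entirely lost at both lengths.

Does Medicago do the same? That is an open question, so let your design answer it. Clone a short fragment and one with a few kilobases of flanks. Combine each with the intact and the mutated motif, and transform all four into the null mutant in one batch. Make sure both intact constructs rescue. Then count infection threads, total nodules and infected nodules separately.

If the lengths give the same answer, the short one serves for that comparison, and you confirm any requirement at the native locus. If nodules disappear only with the short mutated construct, use the long one, and don't write that the motif is essential for nodule formation.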